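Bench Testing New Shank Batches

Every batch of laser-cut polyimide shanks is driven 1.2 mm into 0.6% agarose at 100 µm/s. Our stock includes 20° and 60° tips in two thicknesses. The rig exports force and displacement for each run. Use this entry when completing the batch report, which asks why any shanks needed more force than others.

1. Film entry using DiI (2 mg/mL in ethanol), because force alone cannot identify the cause.
2. Separate straight from conical cracks before averaging. Sharp, thin tips usually cut straight, holding force steady. Blunter or thicker tips can form cones and compress gel, steepening slopes by tens of times.
3. Log pull-out force, since a large value suggests friction or adhesion, which can increase loads severalfold.
4. Assign a cause only after both checks. Experience elsewhere is mixed, so confirm these patterns with each gel preparation.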